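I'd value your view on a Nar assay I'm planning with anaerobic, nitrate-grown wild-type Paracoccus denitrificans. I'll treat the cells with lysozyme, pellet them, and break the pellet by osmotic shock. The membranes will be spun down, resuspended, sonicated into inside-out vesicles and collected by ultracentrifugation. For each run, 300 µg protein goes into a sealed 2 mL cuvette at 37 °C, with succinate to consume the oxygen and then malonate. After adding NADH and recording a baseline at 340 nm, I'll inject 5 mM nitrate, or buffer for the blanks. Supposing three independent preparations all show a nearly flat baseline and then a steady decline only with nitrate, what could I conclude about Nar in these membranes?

Let me follow the electrons. Succinate respiration removes the oxygen, and malonate then stops succinate from competing as a donor. In inside-out vesicles, both the NADH site of Complex I and the nitrate site of Nar face the medium, so neither substrate needs transporting. NADH reduces the quinone pool, and sustained oxidation should begin only when you supply an acceptor. That matches the trace you describe.

Could something else carried through the preparation give the same signal? The obvious candidate is the periplasmic nitrate reductase, Nap, which also draws on the quinone pool. But its catalytic NapAB complex is soluble. Lysozyme treatment releases the periplasm, which you discard when you pellet the cells, and two further membrane spins remove most of what remains. Nap is also a minor activity in cells grown anaerobically on nitrate, where Nar is strongly induced. A small remnant of a minor enzyme won't move your rate appreciably.

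As for other NADH-oxidising enzymes, anything working independently of nitrate, including an oxidase fed by an air leak, would appear in the baseline or the buffer blanks, and those are nearly flat. Further reduction of the nitrite could consume extra NADH, but the cytochrome cd1 nitrite reductase is also soluble and periplasmic, so it is largely lost in the same steps.

That leaves a simple calculation, with one NADH oxidised per nitrate reduced. Subtract the blank slope and use 6.22 per mM per cm. With a 1 cm path, 2 mL and 0.3 mg protein, a fall of 0.1 absorbance units per minute corresponds to about 107 nmol per minute per mg.

You could conclude that these membranes reproducibly contain active Nar, connected to NADH oxidation through the respiratory chain, and report the corrected slope as their NADH-dependent Nar activity.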